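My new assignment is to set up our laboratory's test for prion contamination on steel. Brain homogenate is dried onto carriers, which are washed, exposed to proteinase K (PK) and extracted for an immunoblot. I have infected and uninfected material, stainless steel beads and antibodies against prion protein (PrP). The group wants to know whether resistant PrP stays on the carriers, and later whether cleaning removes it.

The scoring rule matters more than anything else here. In liquid, PK trims resistant PrP from roughly 25–35 to 19–30 kDa. On steel, the bands may weaken without moving, so requiring a shift risks false negatives. I will judge by survival on infected carriers alongside clearance of uninfected ones.

1. I will coat beads with each homogenate, then dry and wash them identically.
2. I will set up both bead types and both free homogenates with and without PK.
3. I will begin with 25 µg/mL PK for 30 minutes at 37°C, shaking so that the beads stay suspended.
4. I will add reducing sample buffer directly to each digest to keep any released fragments, then heat at 95°C for 10 minutes.
5. I will load equal carrier equivalents of supernatant, still handling it as infectious.
6. I will probe with a core antibody and examine both size ranges.

A positive call needs four things. Both bead types must show clear PrP without PK. Digestion must clear the uninfected beads and uninfected homogenate. The infected homogenate must yield its shifted core. Finally, the infected beads must retain PrP at either position. I expect some fading but will set no ratio. If uninfected beads keep signal, I will titrate PK until it goes, because otherwise I cannot exclude protection by adsorption alone.

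In cleaner tests, I will count unshifted survivors as contamination and compare them with water-treated and sodium hydroxide-treated beads. I can confirm seeding activity by putting beads directly into real-time quaking-induced conversion, at the largest load that leaves uninfected controls negative. About 750 µg per well is a starting point for beads under 20 µm. Claiming loss of infectivity would still take a bioassay.

The unshifted pattern rests on qualitative evidence from one strain, antibody and digestion condition on air-dried 316L beads, so ours may differ. An N-terminal antibody would help me check whether the survivors are really full-length.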